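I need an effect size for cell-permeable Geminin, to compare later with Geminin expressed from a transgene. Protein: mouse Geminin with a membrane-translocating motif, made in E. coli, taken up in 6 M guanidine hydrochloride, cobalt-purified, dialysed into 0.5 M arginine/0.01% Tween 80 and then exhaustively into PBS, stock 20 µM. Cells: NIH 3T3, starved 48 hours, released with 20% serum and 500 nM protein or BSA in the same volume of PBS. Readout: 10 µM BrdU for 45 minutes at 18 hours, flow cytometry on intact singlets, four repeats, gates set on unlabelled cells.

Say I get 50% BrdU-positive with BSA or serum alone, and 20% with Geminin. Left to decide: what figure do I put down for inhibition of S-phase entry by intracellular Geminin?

Let's put the arithmetic up first. Going from 50% to 20% is a drop of 30 percentage points, or 60% of the control value. BSA hasn't been through the purification, so we should ask whether anything accompanying Geminin could do that much.

We dilute the stock fortyfold. Guanidine, arginine and free cobalt dialyse away, but Tween 80 forms micelles and may largely remain. Even with complete retention, we get 0.00025%, or about 2.5 µg/mL, alongside several milligrams per millilitre of serum albumin. That is well below the roughly hundreds of micrograms per millilitre at which we would expect trouble.

Endotoxin also survives dialysis. We are adding roughly 15 µg/mL of protein, which might bring nanograms to a few hundred nanograms of endotoxin per millilitre. That can trigger inflammatory signalling in fibroblasts, but is unlikely to stop 60% of S-phase entry against 20% serum. Nonspecific effects of so little extra protein are similarly unlikely to be that large.

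Could Geminin run out? APC/C degrades it during G1, but 500 nM supplies about 3 × 10¹⁴ molecules per millilitre, roughly a billion per cell, so uptake won't exhaust the reservoir. Turnover may limit the intracellular level, which means we should compare with the transgene at measured nuclear Geminin levels.

We put down 60% inhibition relative to control, specified as BrdU-positive cells at 18 hours with 500 nM cell-permeable Geminin, 20% versus 50%. It describes that dose and time, and includes cells that are merely delayed. Intracellular action is the likeliest explanation, though we have inferred it. Identically prepared motif-free Geminin would test it directly when we run the transgene comparison.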